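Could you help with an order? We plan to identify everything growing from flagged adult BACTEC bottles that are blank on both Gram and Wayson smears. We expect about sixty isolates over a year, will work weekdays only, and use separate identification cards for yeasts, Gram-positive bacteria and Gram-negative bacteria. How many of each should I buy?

Your isolates will have eluded two checks that work alike. A fault common to both lets the same things through, rather as thermal, diffraction and infrared tests can all approve a milled drug complex without revealing that much of the drug is gone.

Both smears depend on what lands in a drop, and sparse or clumped yeasts may not. Ordering by your everyday mix would probably leave you short of yeast cards.

Provisionally buy thirty yeast cards, twenty Gram-positive and ten Gram-negative, plus spares. Expect yeasts, mostly Candida albicans, to be about half, because differences in miss rate outweigh prevalence. That figure reflects just one centre, so before reordering, tabulate each group's Gram detections, Wayson rescues and double misses, and buy in proportion to the double misses.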